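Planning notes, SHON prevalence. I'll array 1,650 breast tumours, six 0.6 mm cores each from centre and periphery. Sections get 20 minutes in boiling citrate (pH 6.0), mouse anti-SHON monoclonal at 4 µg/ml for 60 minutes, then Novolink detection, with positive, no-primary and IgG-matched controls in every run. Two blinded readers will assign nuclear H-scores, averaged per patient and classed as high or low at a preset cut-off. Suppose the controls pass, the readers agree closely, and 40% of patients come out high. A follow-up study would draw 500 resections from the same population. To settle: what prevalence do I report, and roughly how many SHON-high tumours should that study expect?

The main thing to consider is whether small cores represent a whole resection. If SHON is patchy, or concentrated at the invasive edge, a single core could easily misclassify a tumour. You are averaging six from both centre and periphery, though, so the remaining errors should mostly affect tumours near the cut-off and go in both directions. Moving prevalence by five percentage points would take a net misclassification of about 80 patients in one direction, which seems unlikely with that sampling.

Fixation could also matter, because formalin reaches the middle of a large specimen slowly and nuclear staining can suffer there. However, tumours large enough to core centrally and peripherally are presumably resections themselves, so both studies should share that effect. Core loss is a similarly small concern, since few patients will lose all six. Just use the number with evaluable tumour as your denominator.

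That leaves ordinary sampling error. With 660 high tumours among 1,650, the standard error is about 1.2 percentage points. A new sample of 500 has a binomial standard deviation of about 11 tumours, which rises to about 12.5 once you include the uncertainty in your own estimate.

I would report a prevalence of 40% for high nuclear SHON, with a 95% confidence interval of about 38% to 42%, stating the antibody, protocol and cut-off that define it. Using the same staining and averaged H-score threshold, the follow-up should expect about 200 SHON-high tumours, with roughly 175 to 225 as a sensible planning range.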